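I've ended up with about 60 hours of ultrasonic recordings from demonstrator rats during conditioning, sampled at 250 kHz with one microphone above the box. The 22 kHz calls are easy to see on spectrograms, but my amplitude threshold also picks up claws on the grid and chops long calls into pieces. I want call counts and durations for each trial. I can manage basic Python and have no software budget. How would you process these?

I'd write a short SciPy detector that looks for sustained, narrowband sound, since claws make brief, broadband clicks.

Read the audio with soundfile in one-minute chunks overlapping by five seconds, and compute spectrograms with a 1,024-sample Hann window and 50% overlap. For each frame, take the peak power between 18 and 32 kHz and subtract the median across 15 to 60 kHz, both in dB. Calls score high, while scratches raise both values and score low.

To stop the chopping, use two thresholds, starting with about 15 dB to accept a call and 8 dB to extend its edges. Merge gaps under 40 ms, which should preserve the breaths between calls, and only then discard events under 100 ms. Those over 300 ms can be labeled long calls.

Tune on ten hand-labeled minutes from several rats, including shock periods, then check counts and durations against ten fresh minutes. Raven Lite is free and fine for labeling. Save each call's onset, offset and peak frequency, remove overlap duplicates, and assign calls to trials by onset. Report total calling time too, as it barely changes when calls split.

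If noise still defeats it, train the free Python tool DAS on your labels. DeepSqueak is good if you already have MATLAB. With an observer present, one microphone can't reliably identify the caller.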